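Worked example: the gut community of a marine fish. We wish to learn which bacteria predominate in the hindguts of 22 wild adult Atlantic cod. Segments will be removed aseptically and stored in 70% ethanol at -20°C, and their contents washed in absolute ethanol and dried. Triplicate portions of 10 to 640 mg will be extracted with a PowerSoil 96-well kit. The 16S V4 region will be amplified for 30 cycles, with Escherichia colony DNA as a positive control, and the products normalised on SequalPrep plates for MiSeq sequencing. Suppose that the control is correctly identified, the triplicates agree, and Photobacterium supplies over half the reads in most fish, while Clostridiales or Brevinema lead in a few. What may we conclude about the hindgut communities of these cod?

Your sequencer reports any amplifiable 16S DNA that reached the PCR, including DNA from the kit, ethanol or laboratory. You list no extraction blank, the abundant Escherichia template would swamp background in the positive control, and normalisation can make weak products look as substantial as strong ones. It is therefore worth asking what you would see if the samples contributed little bacterial DNA.

Reagent background would give broadly similar profiles regardless of fish, or erratic ones among the smallest portions, typically featuring organisms such as Ralstonia, Bradyrhizobium or Sphingomonas. You instead have agreement within fish and different leaders between fish. Photobacterium is a characteristic marine fish associate, and Brevinema and Clostridiales are credible gut inhabitants. To supply half the reads, contamination would also have to rival the sample's template. Even at a modest, rough figure of ten million bacteria per gram, 10 mg holds 100,000 cells, against perhaps hundreds to thousands of contaminating copies per extraction. Background could explain some rare sequences, but is very unlikely to explain the dominant ones.

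Reads also reflect ease of lysis and 16S copy number. Bead beating limits the lysis bias, but Photobacterium carries many ribosomal operons, so its share of cells may be lower than its share of reads. A severalfold bias could reorder close competitors, particularly against a taxon with few copies, but would neither make a rare organism supply most reads nor create reproducible differences between identically processed fish.

You can conclude that Photobacterium predominates in the hindgut content profiles of most of these cod, with real variation between individuals, a few being led by Clostridiales or Brevinema. Report this as relative 16S abundance. The missing blank limits claims about trace taxa, but leaves that main finding intact.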